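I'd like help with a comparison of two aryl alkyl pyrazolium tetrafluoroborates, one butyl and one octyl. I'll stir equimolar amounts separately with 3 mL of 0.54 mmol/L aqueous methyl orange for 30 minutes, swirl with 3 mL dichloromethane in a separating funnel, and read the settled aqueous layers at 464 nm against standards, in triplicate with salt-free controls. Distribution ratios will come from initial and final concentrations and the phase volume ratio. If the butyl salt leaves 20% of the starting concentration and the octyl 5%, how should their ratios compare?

With equal volumes, your distribution ratio is the dye lost divided by the dye remaining, giving 80/20 for butyl and 95/5 for octyl. If that comparison proved wrong despite good controls, I would look at what the calculation assumes without measuring.

One assumption is that the phases stay at 3 mL each. Dichloromethane dissolves in water to roughly 1–1.5% by volume, and water dissolves in it rather less, so the volumes shift by only a few hundredths of a millilitre. That changes each ratio by a few percent at most, in the same direction. Evaporation could add a little, but erasing the difference would require a nearly fivefold mismatch between funnels, which you could hardly miss.

The other assumption is that all missing dye is dissolved in the dichloromethane. A pyrazolium–dye precipitate at the interface would count as extracted, and salt-free controls could not reveal it. However, you have only about half a milligram of dye, paired with a lipophilic cation in a good solvent for such pairs. Substantial persistent solid is unlikely, and a look at the interface and walls should reveal any.

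You should therefore get distribution ratios of 4 for butyl and 19 for octyl, making the octyl value about 4.75 times larger under these conditions. That fits the greater lipophilicity of the longer chain, and no correction for mutual solubility is needed.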